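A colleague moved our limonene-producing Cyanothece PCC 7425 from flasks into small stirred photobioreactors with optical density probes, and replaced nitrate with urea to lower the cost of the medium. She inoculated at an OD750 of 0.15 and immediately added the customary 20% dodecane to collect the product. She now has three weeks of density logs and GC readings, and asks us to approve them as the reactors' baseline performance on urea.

I would not approve this baseline yet, because it assumes that solvent tolerance carries over between media. This strain hardly notices dodecane on nitrate, but the same layer inhibits dilute cultures on urea. Covering them immediately probably saves very little limonene, while the setback in growth reduces production for the rest of the run.

Repeat the run with three treatments in triplicate: dodecane at inoculation, dodecane at 72 hours, and no dodecane. Do the same on nitrate, supplying 2 mM for each 1 mM of urea to match the nitrogen. Within each medium, divide growth under solvent by growth without it. A ratio well below one reveals inhibition that the present logs cannot distinguish from poor growth on urea itself.

Adopt the timing that recovers the most limonene per liter of culture, counting what was withdrawn in samples. The delay will probably win, although it rests on limited evidence and needs confirming in these reactors. If growth still lags, wait longer or inoculate more densely.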